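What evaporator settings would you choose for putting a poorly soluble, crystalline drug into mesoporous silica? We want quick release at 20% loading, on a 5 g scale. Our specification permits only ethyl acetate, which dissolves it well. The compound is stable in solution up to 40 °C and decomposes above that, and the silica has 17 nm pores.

Best answer: Your drug has to stay dissolved while a dwindling solvent delivers it to the pores. Cool conditions probably cut that time short, which would explain why fenofibrate releases faster when loaded at the atmospheric boil.

That option depends on the compound surviving the heat. A sensitive drug calls for a lower-boiling solvent or the highest temperature it tolerates. Your solvent is fixed and your ceiling is 40 °C, so the customary method is the right one.

Dissolve 1 g, add 4 g of silica, set the bath to 40 °C, and lower the pressure until the solvent distils steadily. Finish below 10 mbar, then run your normal residual solvent, solid-state and release tests.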